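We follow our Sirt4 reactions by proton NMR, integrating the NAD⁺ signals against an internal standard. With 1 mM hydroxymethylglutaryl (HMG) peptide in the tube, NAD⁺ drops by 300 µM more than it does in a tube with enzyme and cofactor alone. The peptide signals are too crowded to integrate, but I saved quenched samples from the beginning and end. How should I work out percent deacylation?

Reporting 30% would probably overstate conversion about 2.5-fold. Besides being readily deacylated, HMG peptide drives Sirt4 to hydrolyze NAD⁺ unproductively, and your reference tube lacks that trigger. The 1:1 relationship that suits acetyl peptide therefore fails.

For now, estimate product as 0.4 × 300 = 120 µM, or 12% conversion. Because that factor is not well established, run your saved samples on LC-MS with peptide standards. Divide the product formed by the 300 µM net NAD⁺ loss, and multiply future NMR losses under these conditions by that fraction.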